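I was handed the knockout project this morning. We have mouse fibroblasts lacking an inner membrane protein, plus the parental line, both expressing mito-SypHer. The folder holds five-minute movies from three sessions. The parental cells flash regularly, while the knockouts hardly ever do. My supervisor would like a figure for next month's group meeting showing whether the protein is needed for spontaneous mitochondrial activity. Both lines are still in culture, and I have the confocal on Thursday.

These movies can't tell me what stopped. A flash is the pH response to a depolarization, so the knockouts could be depolarizing normally without responding.

On Thursday I'll add 20 nM TMRM and capture both channels together, at least once a second. I'll mark reversible drops using only TMRM, then look for a SypHer rise at each. Every cell gets two numbers: drops per minute, and flashing drops divided by all drops.

Reports from other labs vary, so I'll first check that about 90% or more of parental drops flash.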